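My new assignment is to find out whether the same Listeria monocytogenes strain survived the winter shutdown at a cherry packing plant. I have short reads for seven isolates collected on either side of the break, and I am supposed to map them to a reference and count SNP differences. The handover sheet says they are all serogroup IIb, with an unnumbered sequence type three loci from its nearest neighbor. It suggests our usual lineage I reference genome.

That reference seems to have been picked from the serogroup. However, ORF2819 also gives some lineage III strains a IIb result, and fruit plants can harbor plenty of lineage III. A distant reference could lose sites and distort my SNP counts.

Since this type is unfamiliar, I will first assemble the reads, call core-genome MLST alleles, and build a neighbor-joining tree alongside representatives of all four lineages. Then I will choose a close reference from whichever lineage the isolates clearly join. It may well be lineage I, but mapping waits until I know.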